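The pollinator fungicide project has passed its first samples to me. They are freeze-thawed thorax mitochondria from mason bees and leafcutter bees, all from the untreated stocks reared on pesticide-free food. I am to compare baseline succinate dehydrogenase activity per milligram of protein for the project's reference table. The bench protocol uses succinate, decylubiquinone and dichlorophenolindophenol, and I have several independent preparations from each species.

Seeing fungicides and decylubiquinone together makes me pause. When the job is to measure a quinone-site inhibitor's potency, added quinone competes with the compound and hides some of its effect. In that case I would rely on endogenous quinone and follow cytochrome c reduction.

These bees were never treated, though, and no fungicide goes into my cuvettes. There is nothing for the quinone to displace. I want the enzyme's capacity, so supplying plenty of acceptor is appropriate, and the bench protocol stands.

I will preincubate with succinate to activate the enzyme, start with decylubiquinone and follow the dye's fading at 600 nm, keeping temperature constant. A parallel cuvette containing 20 mM malonate will give the background to subtract. Dividing the corrected slope by the dye's extinction coefficient and the path length gives the concentration change per minute. I will multiply that by the reaction volume and divide by the milligrams of protein added.

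Once I have confirmed that doubling the sample doubles the rate, I can enter each species' mean and spread in the table.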